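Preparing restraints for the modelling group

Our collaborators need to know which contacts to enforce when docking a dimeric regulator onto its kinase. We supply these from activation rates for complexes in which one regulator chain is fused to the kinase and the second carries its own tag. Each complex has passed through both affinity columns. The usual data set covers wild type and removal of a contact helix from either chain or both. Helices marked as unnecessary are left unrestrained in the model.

1. Withhold any "unnecessary" label until that mutant's integrity is established. Removing the fused chain's helix can release the second chain, even if the helix lies outside the dimer interface. The resulting wild-type homodimers may restore activation, leading the modellers to omit the key contact.
2. Inspect second-column fractions on a gel and pool only early ones with equal amounts of both chains. Homodimers have two tags and trail behind. Gel-filter cold and assay without delay, because clean material can separate again.
3. Above all, obtain a mass for every variant by size exclusion with multiangle light scattering under kinase assay conditions, including temperature. Free regulator dimer or a species of roughly double mass fails the variant, however stable the wild type is.
4. Compare rates with kinase alone and with unfused mixtures. Resemblance to the wild-type mixture hints at activation in trans.
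5. Derive restraints only from variants that pass. An intact, active complex retaining just the fused chain's helix shows that this helix suffices.
6. Mark failed variants "mixture, no restraint derived". Even their low rates are ambiguous, since disassembly could explain them.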